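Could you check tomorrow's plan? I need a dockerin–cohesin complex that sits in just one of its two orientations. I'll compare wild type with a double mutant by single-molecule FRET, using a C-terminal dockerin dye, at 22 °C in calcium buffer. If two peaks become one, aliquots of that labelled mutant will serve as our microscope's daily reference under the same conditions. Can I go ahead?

You're reading a molecule's behaviour through an attachment, and attachments bring interactions of their own. A fluorescent lipid expected on a nanoparticle's surface, for instance, can report its volume instead, probably because charge draws it inside.

With dockerin, a terminal dye can weaken one orientation enough to make a mild mutation resemble a knockout, although wild type keeps both peaks. That misleads people who go on to use unlabelled mutant, and they need an independent measurement of both forms.

Your reference, however, is the very material you're testing, in the same buffer at the same temperature. If the dye helps to empty one orientation tomorrow, it will do so in every aliquot. Run the comparison as planned, and use the FRET fractions directly.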